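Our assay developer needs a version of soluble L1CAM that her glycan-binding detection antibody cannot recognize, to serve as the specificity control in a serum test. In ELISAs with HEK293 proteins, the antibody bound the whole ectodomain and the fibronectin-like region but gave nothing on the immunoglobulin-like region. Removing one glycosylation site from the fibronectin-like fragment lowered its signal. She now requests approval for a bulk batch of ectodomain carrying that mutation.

Test the mutation in a small batch of whole ectodomain before paying for production. An antibody can use a glycan on a fragment without needing it on the intact protein, so her intended negative control might bind normally. The important site could even lie in the region she set aside, because a nonbinding fragment can contain a domain that binds strongly alone. Few examples of that are known, and only testing will show whether it applies here.

While the pilot batch is being made, she should complete the map.

1. Titrate the antibody, in its original isotype, on the ectodomain, both regions and every individual domain. Buy stock domains where available.

2. Include control antibodies for each domain, ideally two with different epitopes, as each validates only its own site.

3. Compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Signal that survives denaturation but drops with digestion implicates glycans. Leftover signal may reflect incomplete digestion.

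4. Compare ordinary antigen with antigen from GnTI-deficient cells, checking that the latter has a lower mass. Weaker binding indicates a need for processed glycans.

5. Eliminate each N-linked site in turn from every binding domain, including complex-type sites. Calculate mutant area under the curve divided by wild-type area. Low values suggest contacts, while high values may reflect lost shielding. Check the candidates' glycan class against site-specific mass spectrometry data.

6. Put the candidate mutations into the ectodomain, separately and combined, and also test a construct lacking the region. If binding persists, the fragment result may be incidental or other sites may compensate.

Approve the bulk order once an ectodomain variant loses binding to the detection antibody while still binding the capture and control antibodies. Serum L1CAM may carry different glycans, so the finished assay also needs checking with native material.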